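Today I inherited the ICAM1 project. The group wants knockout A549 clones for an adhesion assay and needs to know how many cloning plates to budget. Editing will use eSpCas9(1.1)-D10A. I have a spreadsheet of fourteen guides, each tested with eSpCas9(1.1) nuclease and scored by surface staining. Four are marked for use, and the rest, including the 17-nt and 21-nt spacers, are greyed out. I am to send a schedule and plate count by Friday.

The plate count depends on the knockout frequency of the final pair, and this spreadsheet cannot give me that. It may not even point to the right guides. A poor performer with this nuclease, long and short spacers included, can work well in a pair with the matching nickase. Perhaps weak RuvC cutting is irrelevant to D10A, or perhaps the partner compensates. Using only the marked four could leave us cloning from a needlessly poor pool.

So all fourteen go back in, and the schedule starts with a pair screen.

First, I will list every PAM-out pair on opposite strands within roughly 100 bp, finding several partners per guide where I can.

Next, I will transfect them with eSpCas9(1.1)-D10A in three independent replicates at constant total DNA. Controls will be a non-targeting guide and each guide alone. The singles should barely register, so they cannot help with ranking.

I will measure transfection around day 3 and ICAM1 loss around day 10. Each well's score is (knockout fraction − background) / transfected fraction. Replicate scatter will define ties, and a guide goes only if all its pairs are clearly worse.

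Then I will repeat the front-runners and sequence amplicons spanning both nicks, expecting mostly deletions. The best reproducible pair wins, with predicted off-targets deciding a draw. If everything is weak, I will compare ordinary and Sniper D10A before redesigning.

Only then can I calculate the wells needed: clones wanted / (knockout fraction in the population we plate × fraction of wells yielding a clone), plus a margin.

I cannot promise that a greyed-out guide will win. The evidence covers few targets and offers no typical gain, nor any assurance for two inactive guides or a mismatched 5′ G. On Friday I will send the schedule and formula, with the plate count to follow the screen.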